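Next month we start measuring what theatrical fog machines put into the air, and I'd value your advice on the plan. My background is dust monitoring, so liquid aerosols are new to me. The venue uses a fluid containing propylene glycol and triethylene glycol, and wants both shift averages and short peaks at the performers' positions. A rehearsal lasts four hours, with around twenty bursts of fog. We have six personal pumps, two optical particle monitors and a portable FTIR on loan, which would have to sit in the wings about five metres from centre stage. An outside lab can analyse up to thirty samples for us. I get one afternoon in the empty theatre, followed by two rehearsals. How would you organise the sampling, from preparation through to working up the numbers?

I'd use pumped samples for shift averages and the optical monitors for peaks, calibrated against those samples. The main difference from dust is evaporation: propylene glycol will be largely vapour, while triethylene glycol stays more in the droplets, so weighing filters won't work.

Use XAD-7 OVS tubes, which collect both phases, with GC analysis based on NIOSH 5523. About 1 L/min is a sensible start. Confirm capacity, quantification limits and storage with the lab, send them some fluid, and check flows before and after sampling.

Spend six tubes on the empty afternoon, as pairs beside both monitors at three fog densities, for about 15 minutes each. Use show ventilation, log every second, remove size-selective inlets and switch off any inlet heaters. Check that the monitors don't saturate, then fire real cues to find the worst positions.

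At each rehearsal, put four pumps on performers for the full four hours. Keep the other two beside the monitors at breathing height, each collecting three short samples around heavy cues. That makes twenty rehearsal samples and leaves four field blanks. Synchronise clocks, and record bursts and performers' positions, ideally on video.

The FTIR is best for following vapour build-up and clearance in the wings. It won't represent centre stage, and an unheated sampling line would lose glycol and smear the peaks. If you can borrow a heated line and inlet, sample beside one monitor instead.

Divide blank-corrected masses by air volume for each glycol. The eight-hour average is half the four-hour result if there is no other exposure. Scale the optical traces using the tube-to-monitor ratios, reporting peaks as estimates with their averaging time, since the vapour fraction changes as fog ages. Compare with local limits and ANSI E1.5, which gives 10 mg/m³ as an average and 40 mg/m³ as a peak for total glycols.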